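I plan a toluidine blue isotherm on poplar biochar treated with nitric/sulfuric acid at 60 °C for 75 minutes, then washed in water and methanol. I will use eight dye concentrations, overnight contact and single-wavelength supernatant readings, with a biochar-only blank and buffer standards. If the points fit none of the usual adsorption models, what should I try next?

Look first at the calibration, which transfers a response from clean buffer to a liquid exposed overnight to something much messier. Material acquired along the way can make amounts read low. Sheep nasal extracts, for example, can inhibit PCR so badly that infected animals test negative until the extract is diluted. Your counterpart to the inhibitor would be dissolved char. It would probably lower apparent residual dye and raise calculated uptake, distorting both axes of the isotherm.

After such strong oxidation, washing doesn't reliably stop biochar from releasing brown fragments. They seem to bind dye in solution, shifting its maximum upward by about 35 nm, and your blank accounts only for their color. Dilution isn't an established cure here. Instead, scan the supernatants, then make dye-free leachate at the same dose and contact time, centrifuge it, and add dye across your concentration range. If corrected spectra differ from buffer standards, withhold percentages and fitted capacities, and move to a separately validated method, such as chromatography with spike recovery.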